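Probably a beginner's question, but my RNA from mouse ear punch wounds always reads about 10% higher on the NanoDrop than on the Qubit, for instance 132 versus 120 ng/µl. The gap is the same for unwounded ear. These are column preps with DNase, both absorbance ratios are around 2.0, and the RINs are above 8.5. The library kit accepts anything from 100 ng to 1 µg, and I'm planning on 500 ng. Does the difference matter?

No, a consistent 10% gap is normal, and your RNA is ready for library prep. The NanoDrop counts everything absorbing at 260 nm, including free nucleotides, while the Qubit dye is more selective for RNA, so it usually reads a little lower.

Use the Qubit values for every sample. At 120 ng/µl, you need 4.2 µl for 500 ng. Even if the NanoDrop were right, you'd be adding 550 ng, comfortably within the kit's range.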